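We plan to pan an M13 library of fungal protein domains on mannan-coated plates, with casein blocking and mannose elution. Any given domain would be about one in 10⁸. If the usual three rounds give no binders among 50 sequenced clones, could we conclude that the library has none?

Best answer: Your cutoff comes from selections that move fast, and such cutoffs lump gradual successes in with failures. Prion-infected brain slices from normal mice look undamaged on a schedule adapted from faster slices, yet lose neurons weeks later.

Your binders might equally be on their way, so that conclusion could cost you a good library.

With T7 on glycan-coated wells, enrichment can be just 15-fold or so per round despite multivalency and sugar elution, probably from weak binding and slow growth. One in 10⁸ then takes at least six rounds to reach 10%. I only suspect that M13 is similarly slow. Settle it by following a known mannan binder, spiked in at that frequency, by PCR on picked clones. Allow eight archived rounds for now, and withhold judgment at least until that control appears.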